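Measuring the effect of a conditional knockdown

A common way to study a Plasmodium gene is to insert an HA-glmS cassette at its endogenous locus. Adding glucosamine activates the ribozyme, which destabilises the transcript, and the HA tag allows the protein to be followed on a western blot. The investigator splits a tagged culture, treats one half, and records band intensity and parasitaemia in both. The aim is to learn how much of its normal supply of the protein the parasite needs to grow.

A hasty report would equate the fraction of HA signal left with the fraction of normal protein left. Yet inserting the cassette can change expression before any glucosamine is added. If insertion triples expression, a 70% knockdown leaves 90% of the wild-type amount. Anti-HA cannot reveal this, because the parent has no tag. How often such shifts occur, and in which direction, is poorly known, so measure each locus.

1. Grow the unmodified parent and independent tagged clones, each with and without glucosamine, in at least three biological replicates. Harvest at matched developmental stages, since editing may alter cycle length.
2. Measure expression in all four arms with an antibody to the native protein or by targeted mass spectrometry. Failing that, use efficiency-corrected RT-qPCR within the unaltered coding region, and state that RNA is a proxy for protein.
3. Normalise to a loading control or reference gene. Calculate the baseline, B = untreated tagged / untreated parent, the fraction remaining, r = treated tagged / untreated tagged, and the residual relative to wild type, W = B × r. Report each with its uncertainty. Depletion from wild type is 100 × (1 − W) percent.
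4. Confirm that glucosamine alters neither expression nor growth in the parent, and that anti-HA and the native protein assay give similar values of r.
5. Follow the phenotype in every arm, preferably for three cycles or more.
6. Read the phenotype against B and W. When B is near one, the comparison within the tagged line stands. When B is high, a defect that eases with glucosamine suggests overexpression. When W is near one, normal growth says little, and stronger depletion or conditional deletion is needed. Even normal growth at a low W does not prove the protein dispensable.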